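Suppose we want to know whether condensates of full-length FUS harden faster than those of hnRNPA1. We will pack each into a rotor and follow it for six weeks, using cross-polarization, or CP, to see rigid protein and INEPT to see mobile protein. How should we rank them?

The usual fit makes INEPT fall as CP rises, but that coupling can fail. Droplets of one FUS fragment show solid within hours of packing and spinning, yet their INEPT sharpens and grows over weeks, even after CP plateaus. Laboratories disagree here, and our proteins are different, so we check both.

Compare referenced integrals at packing, two days and five weeks, fitting each signal independently. Wherever INEPT grows, finish by running the rotor contents on a gel to look for degradation. We will rank solid formation by the CP curves and report mobility separately.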